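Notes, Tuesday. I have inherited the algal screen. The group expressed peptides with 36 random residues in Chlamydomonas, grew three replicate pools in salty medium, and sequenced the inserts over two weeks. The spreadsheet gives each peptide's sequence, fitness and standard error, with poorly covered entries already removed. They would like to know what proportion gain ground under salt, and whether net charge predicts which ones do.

Ordinarily I would count rising rows and regress across all of them, but that assumes each row arose independently. An insert that mutated while the library was being propagated could occupy many rows, all well covered and present in all three pools. A single family can reach a fifth of a dataset. I have little basis for predicting that here, so I must measure it.

I will therefore start with pairwise edit distances, flanks included. Strangers should be around thirty edits apart or more, and relatives only a few. I will sweep the cutoff for single-linkage clustering, settle where the groups stop changing, and look at their sizes.

Each family then gets one vote, cast by its member with the highest 1/SE². Picking the fittest would reward noise. Significantly rising representatives over total families gives my proportion, and those counts set its interval. For charge, I will fit family as a random effect and confirm the slope using representatives alone.

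My summary should give both totals and say that it describes only the families we could detect.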